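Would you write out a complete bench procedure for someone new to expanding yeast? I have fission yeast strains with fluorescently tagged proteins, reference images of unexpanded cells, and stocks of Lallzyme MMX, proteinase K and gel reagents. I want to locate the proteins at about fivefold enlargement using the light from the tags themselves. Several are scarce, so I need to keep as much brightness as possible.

The key is to leave Lallzyme's weak protease active. Inhibiting it looks like a way to save the tag, but it appears to supply homogenization that minimal proteinase K cannot complete alone. With PMSF, cells can stay small or distort. Protect the signal by withholding early detergent and adding glutathione.

1. Use GFP, mScarlet-I or mEos2. Do not expect mCherry or PAmCherry to survive.
2. Fix for 10 minutes in 3.2% paraformaldehyde and 0.1% glutaraldehyde. Wash in PBS, then twice in pH 5.8 citrate/phosphate buffer containing 1.2 M sorbitol.
3. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C, with no detergent or inhibitor. Test your lot, because 10 mg/ml is also used.
4. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that solution with 0.1 mg/ml Acryloyl-X, and wash again.
5. Cast the gel with 0.05% fresh glutathione as a radical scavenger. Extra softens it, and 0.4% stops it setting.
6. Assay proteinase K by tyrosine release from casein, reading Folin reagent at 660 nm against tyrosine standards. Even new stock can fall well short of its label. The nominal dose needed is 3 U/ml divided by the active fraction.
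7. Digest at that dose for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Swell in water.
8. Confirm fivefold gains in cell width and nuclear diameter. Hourglasses mean residual wall, small cells at the bottom suggest too little proteolysis, and blurred cytosolic edges suggest uneven expansion.

Settle on the lowest proteinase K dose giving uniform cells, and revisit it whenever wall digestion changes. Expect to lose about half the fluorescence. Trace larger losses by measuring anaphase spindle poles after each step. The inhibitor advice has thin support and may not extend to harsher homogenization or antibody staining, so test it on a spare aliquot if in doubt.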